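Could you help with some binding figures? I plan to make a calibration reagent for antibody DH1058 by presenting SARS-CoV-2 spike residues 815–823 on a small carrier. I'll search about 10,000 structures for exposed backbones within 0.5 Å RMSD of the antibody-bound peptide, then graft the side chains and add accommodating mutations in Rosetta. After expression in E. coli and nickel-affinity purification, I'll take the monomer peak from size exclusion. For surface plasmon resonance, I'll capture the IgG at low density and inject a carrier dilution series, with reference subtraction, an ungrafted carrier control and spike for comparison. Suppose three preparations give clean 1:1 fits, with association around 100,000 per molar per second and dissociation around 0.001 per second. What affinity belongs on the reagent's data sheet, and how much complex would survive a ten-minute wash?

Let's follow one carrier molecule through the experiment. It leaves size exclusion as a folded monomer, waits in buffer, and then flows over sparsely captured IgG. Having one epitope, it occupies one antibody arm, so we get no avidity. Once the wash starts, it has about a 6% chance of letting go each minute.

Could it be holding the segment in the wrong shape? Grafting can do that, but we selected backbones within 0.5 Å of the bound peptide, and serious distortion would probably give much weaker binding than we see. Subtle distortion could shift the affinity relative to peptide or spike, but our data sheet describes this reagent, whose measured rates already include any such penalty. The ungrafted control checks that binding depends on the graft.

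Could our molecule let go and then rebind before escaping, making dissociation look slow? That requires capture to compete with transport away from the surface. With low antibody density, a modest association rate and clean fits across three preparations, we would expect little effect.

We can therefore divide 0.001 per second by 100,000 per molar per second and report a KD of about 10 nM for the monomeric carrier binding captured DH1058, stating both rates, the buffer and the temperature. After a 600-second wash in the same conditions, the surviving fraction is exp(−0.6), so about 55% of the complex remains, with a half-life of roughly 11.6 minutes.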